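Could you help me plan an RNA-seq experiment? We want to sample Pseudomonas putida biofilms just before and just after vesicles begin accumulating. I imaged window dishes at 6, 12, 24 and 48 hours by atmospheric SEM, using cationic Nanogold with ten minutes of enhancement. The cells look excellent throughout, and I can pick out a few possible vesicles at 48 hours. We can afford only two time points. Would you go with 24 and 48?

I would repeat the imaging before choosing. Enhanced gold can show cells beautifully while leaving vesicles obscure, probably because each takes up too little metal. Accumulation may start well before 48 hours, putting both samples after the transition.

1. Fix, label and enhance a fresh series as before. Rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4.
2. Add a membrane counterstain, which is the essential change. In a hood, use 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% aqueous uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). Wash with distilled water after each.
3. Include stained medium to reveal precipitates, and purified vesicles with and without counterstain, because this approach rests on qualitative evidence from another species.
4. Image in about 10 mg/mL glucose at 30 kV, and bracket the first rise in vesicles per cell with your RNA samples.

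Assay the supernatant as well, since you see only material within roughly 2–3 µm of the film.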